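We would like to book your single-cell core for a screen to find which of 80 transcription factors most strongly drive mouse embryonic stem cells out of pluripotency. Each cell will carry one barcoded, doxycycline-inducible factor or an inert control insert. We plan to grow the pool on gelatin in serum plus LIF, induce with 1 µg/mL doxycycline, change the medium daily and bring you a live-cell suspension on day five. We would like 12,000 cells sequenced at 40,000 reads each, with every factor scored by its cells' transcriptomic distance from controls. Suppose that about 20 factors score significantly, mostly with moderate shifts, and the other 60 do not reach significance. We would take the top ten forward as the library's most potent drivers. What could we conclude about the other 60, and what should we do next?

The tempting reading is that the other 60 are weak or inactive. Sampling looks adequate at first, since 12,000 cells across 80 factors gives 150 each, before controls and filtering. A depth of 40,000 reads should readily reveal loss of pluripotency. Serum and LIF could restrain some factors, but strong drivers can override these conditions, and inert inserts control for doxycycline and spontaneous differentiation.

The 150, however, assumes that every factor's cells reach the sequencer equally well. A cell driven hard out of pluripotency may slow its division, die in a medium that does not suit its new identity, or loosen from the gelatin. Each daily medium change would discard the floaters, while undifferentiated neighbours keep multiplying. Dissociation and viability filtering could then remove more.

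The remaining cells bearing that barcode could be mostly those that silenced the transgene or barely expressed it. They would be few and would resemble controls, so a very potent factor could score exactly like an inert one. Moderate drivers, whose cells stay attached and dividing, would rise to the top. The mostly moderate shifts fit this possibility, although they do not prove it, and nothing in the plan measures such loss.

The 60 can therefore be described only as producing no detected shift among cells recovered on day five. Many probably are weak, but some could be the strongest in the library. Likewise, the top ten would be the largest effects among survivors.

The next step should be to repeat the induction before choosing ten, with two additions. First, count barcodes in genomic DNA from the starting pool and from induced and uninduced cultures on day five, relative to the inert controls. This separates doxycycline-dependent loss from poor initial representation. Second, sequence cells at about 36 to 48 hours, including viable floaters. Depletion alone could mean simple toxicity, whereas depletion preceded by falling pluripotency genes and rising lineage genes would indicate a strong driver. Both are cheapest to add to the original booking.

Some factors are very likely to be depleted, and it is more likely than not that at least one belongs in the true top ten.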